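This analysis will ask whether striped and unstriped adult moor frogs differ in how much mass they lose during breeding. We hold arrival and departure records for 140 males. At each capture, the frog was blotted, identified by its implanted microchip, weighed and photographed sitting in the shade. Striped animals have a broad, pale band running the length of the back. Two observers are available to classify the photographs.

We will use the photographs as taken. Dry, seated frogs are a problem when software must recognise individuals from fine markings, because shadows from skin relief create false features and folded legs hide real ones. Such work calls for submerging each frog with its legs held back. Here identity comes from the microchip. The pictures need only show a broad band that is plainly visible on a sitting animal.

Records will therefore be joined by chip number. Both observers will classify every frog independently, without seeing its weights, and will resolve disagreements by viewing its two photographs together. We will report their initial agreement and the number of animals that could not be classified.

Mass loss will be calculated as arrival mass minus departure mass. We will fit a linear model of loss on stripe category, arrival mass and days between weighings, and inspect the residuals for curvature and unequal variance. The main result will be the adjusted difference between striped and unstriped males, with its 95% confidence interval.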